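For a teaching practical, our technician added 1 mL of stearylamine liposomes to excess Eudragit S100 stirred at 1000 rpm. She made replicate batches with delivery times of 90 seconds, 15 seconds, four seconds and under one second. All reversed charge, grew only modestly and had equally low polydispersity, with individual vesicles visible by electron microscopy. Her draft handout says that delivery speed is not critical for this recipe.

Look first at the shortest delivery time, because it decides whether her conclusion holds. Had she used only gradual additions, matching results could have concealed equal aggregation, probably from coated, negative vesicles sticking to positive newcomers. But her series reaches below one second, which is effectively a single injection into vigorously stirred polymer, and that brought no improvement. The micrographs also show that the slower batches are not clustered. The handout can stand as written, and students can use any comfortable speed within her range at these volumes and concentrations.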